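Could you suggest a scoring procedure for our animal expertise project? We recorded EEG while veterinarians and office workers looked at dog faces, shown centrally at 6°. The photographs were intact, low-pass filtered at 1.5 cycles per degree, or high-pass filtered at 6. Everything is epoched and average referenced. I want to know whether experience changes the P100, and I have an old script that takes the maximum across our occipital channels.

Point the script at PO7 and PO8 for all three image types. With human faces of that size and position, high-pass filtering can yield a negative peak at Oz and at both O1 and O2, probably because fine detail evokes an overlapping negativity. Your script might then report a window boundary or a later rebound. This is not found everywhere, and dog faces may behave differently, so check as follows.

1. Draw each group's grand averages at those five channels, one per image type, and map the scalp around 100 ms. Merging image types lets two positive responses mask a negative one.
2. Keep channels that show a positive peak throughout, ignoring where the expertise effect looks strongest.
3. Search from 60 to 140 ms, going later for everyone if any peak approaches the limit. Labs disagree about the direction of high-pass changes in both timing and size, so build in no expectation.
4. Save each person's highest local maximum and its time, per channel and image type. Verify that it comes before the N170, and flag missing peaks.
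5. Model both measures by group, filter and hemisphere.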